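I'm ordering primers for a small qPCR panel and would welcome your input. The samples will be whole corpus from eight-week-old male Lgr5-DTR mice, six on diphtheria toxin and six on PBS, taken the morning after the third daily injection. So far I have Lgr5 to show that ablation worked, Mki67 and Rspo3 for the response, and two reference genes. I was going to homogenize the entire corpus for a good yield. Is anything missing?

The main thing missing is a piece of fixed tissue. With your schedule, Lgr5 may show no drop even when chief cells have been eliminated, since other cells in the gland and isthmus still transcribe it. Mki67 and Rspo3 cannot fill the gap, as they also respond to other injuries.

Before homogenizing, cut the same lengthwise strip from every greater curvature, fix it overnight in 4% paraformaldehyde, and embed it. After antigen retrieval, stain overnight for gastric intrinsic factor (GIF), beginning at 1:400. Count labeled cells in full-length glands without knowing the groups. One minus the ratio of a mouse's cells per gland to the control average gives the fraction lost. Use an adjacent H&E section to confirm the loss.

Leave Lgr5 on the panel. Its response differs from one lab to another, and your twelve mice will show whether it tracks the histology in your hands. If it does, cite it as additional evidence. Order the primers, add a GIF antibody, and make the cell count your test of ablation.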